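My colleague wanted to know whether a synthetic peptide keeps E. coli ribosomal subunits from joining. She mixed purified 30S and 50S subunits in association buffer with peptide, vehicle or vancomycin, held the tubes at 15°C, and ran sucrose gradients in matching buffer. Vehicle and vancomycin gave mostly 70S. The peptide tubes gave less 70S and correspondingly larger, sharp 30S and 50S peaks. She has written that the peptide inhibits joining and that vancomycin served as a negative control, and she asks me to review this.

Her interpretation is sound. Vancomycin does need caution as a control when growing bacteria are exposed to it for a long time. After about a doubling at 15°C, their lysates can contain material near 40S, possibly from cell lysis, which is easily confused with an unfinished large subunit. In that setting, a precursor has to be recognized by its prompt appearance, its contents and its capacity to mature.

Here the drug met only purified subunits. The tubes contain no cell wall to weaken, no cells to burst and no ribosomes being newly made. That source of extra particles is absent, and vancomycin is a reasonable unrelated compound. Uridine labeling, rRNA processing assays and a washout chase would add nothing to her question.

She can finish the analysis in the standard way.

1. Subtract a blank gradient from each A260 trace, and locate 30S, 50S and 70S using the vehicle run.

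2. Integrate the three peaks, applying identical boundaries to every tube.

3. Calculate the joined fraction as the 70S area divided by the sum of the 30S, 50S and 70S areas.

4. Confirm that the summed area is similar across tubes, as it should be if material has merely shifted between free and joined forms.

5. Express inhibition as 100 × (1 − joined fraction with peptide/joined fraction with vehicle), and do the same calculation for vancomycin.

6. Show the independent replicates with their mean and spread. State the subunit, peptide and magnesium concentrations, since association depends strongly on magnesium.

The loss of 70S, balanced by gains in both free subunits, supports her statement that the peptide inhibits joining under these conditions. I would approve the paragraph once the numbers are added.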